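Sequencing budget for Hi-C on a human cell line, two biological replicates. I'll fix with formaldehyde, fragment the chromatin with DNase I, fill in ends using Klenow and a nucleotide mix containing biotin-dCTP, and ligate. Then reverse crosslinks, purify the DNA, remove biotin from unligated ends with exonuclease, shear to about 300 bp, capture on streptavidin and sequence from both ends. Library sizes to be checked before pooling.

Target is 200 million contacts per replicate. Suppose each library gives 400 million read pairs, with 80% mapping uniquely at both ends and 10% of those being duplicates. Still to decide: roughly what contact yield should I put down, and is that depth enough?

The arithmetic gives 400 million × 0.8 × 0.9 = 288 million unique mapped pairs. Reaching 200 million contacts requires about 70% of these to be informative ligation products, so the question is how selectively biotin marks junctions.

Formaldehyde holds neighbours together but also leaves some ends unable to ligate. DNase I, besides making double-strand breaks, leaves single-strand nicks within fragments, especially with magnesium and to a lesser extent with manganese. Each nick offers Klenow a 3′ hydroxyl. Although Klenow lacks the 5′ exonuclease needed for true nick translation, it can extend by strand displacement, placing biotin-dCTP inside the fragment. Ligase may seal some of these sites but leaves the label in place. The exonuclease cleanup works near ends and will miss much of this internal biotin. Shearing then releases labelled pieces containing no junction, and streptavidin captures them just as readily.

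These pieces have normal library sizes, map uniquely and are not duplicates, so none of the stated checks excludes them. They appear as inward-facing pairs a few hundred bases apart. Together with self-ligations and other uninformative products, they need only exceed about 30% to break the budget. That is likely here, because nicks can readily outnumber double-strand breaks, while the nearly blunt ends of many true breaks offer little to fill in.

Treat 288 million as a ceiling and expect 400 million read pairs to fall short. As a rough planning assumption, 30–60% informative pairs would give 85–175 million contacts, so put down about 140 million per replicate and provisionally allow 600–800 million read pairs, or more at the poor end, if library complexity permits. Digest with manganese, then sequence a few million pairs from each library and measure the short-range inward-facing excess before buying depth. If it is severe, label by ligating a biotinylated bridge adaptor instead of using biotin fill-in.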